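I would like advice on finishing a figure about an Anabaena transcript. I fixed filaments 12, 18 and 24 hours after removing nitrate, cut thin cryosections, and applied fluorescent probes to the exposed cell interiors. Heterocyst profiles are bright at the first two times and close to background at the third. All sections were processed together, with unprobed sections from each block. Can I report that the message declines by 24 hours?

Yes, provided the decline holds across replicate cultures. A blank at this age is ambiguous when probes must enter whole, ethanol-permeabilized heterocysts. Their newly completed envelope seems to exclude probes temporarily, which makes it worth collecting again near 48 hours. Your knife has already opened the cells, however, so the probes reach the cytoplasm without crossing that envelope. You can analyze the series you have.

Identify heterocyst profiles by morphology, and outline the cytoplasm in each. Measure mean probe intensity at constant section thickness and microscope settings. Subtract the mean of unprobed heterocyst profiles from the same block, since their natural fluorescence changes during development. Average within each culture, then plot the three times with the variation between cultures. Include your normal specificity control, ideally a strain lacking the probed region.

Describe the result as a semiquantitative fall in transcript abundance, approaching the detection limit by 24 hours. That claim requires no second day of sampling.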